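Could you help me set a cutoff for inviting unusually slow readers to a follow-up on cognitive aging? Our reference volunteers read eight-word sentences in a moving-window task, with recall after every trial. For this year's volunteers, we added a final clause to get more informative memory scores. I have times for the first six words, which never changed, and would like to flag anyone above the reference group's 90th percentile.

Collect new reference times before flagging anyone. Longer sentences can reduce times on untouched opening words by around 25%, despite tougher recall, so your old cutoff could miss slow readers.

Have comparable reference volunteers complete this year's exact task. Average each person's log times over the six words, take the 90th percentile of those averages, and score this year's volunteers identically.

Do not simply lower the old cutoff by a quarter. That figure rests on limited evidence, which you could check by randomly assigning reference volunteers to both versions.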